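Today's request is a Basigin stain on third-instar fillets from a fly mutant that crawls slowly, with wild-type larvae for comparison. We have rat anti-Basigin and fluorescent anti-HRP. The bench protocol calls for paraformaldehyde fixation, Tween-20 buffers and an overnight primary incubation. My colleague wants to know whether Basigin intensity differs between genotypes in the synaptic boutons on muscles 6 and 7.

Does the staining order matter here? It does when this antibody is used on epidermis. Fixing first can leave that tissue blank while neurons and neuromuscular junctions look excellent, and the remedy is 15 minutes of primary on the live fillet. But the boutons on muscles 6 and 7 are neuromuscular junctions, where Basigin stains well after fixation. The bench protocol suits the question, so I will follow it.

1. I will dissect larvae of matching age from both genotypes in saline, taking care to leave the muscles intact.
2. I will fix them in 4% paraformaldehyde for 18 minutes at room temperature, timing both groups alike.
3. After washing out the fixative, I will permeabilize and block with Tween-20, for which 0.3% is a sensible starting concentration. The rat antibody is reported to need this detergent, so I will not borrow anyone's Triton buffer.
4. Both genotypes will receive the same primary mix overnight at 4 °C. A few fillets will go without primary to show the background.
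5. Next day I will wash, add anti-rat secondary and fluorescent anti-HRP, wash again and mount.
6. I will image the same abdominal segment in every animal, using one set of acquisition settings that avoids saturation.
7. I will outline the boutons from the HRP channel, measure Basigin within those outlines and subtract background. Junctions from one animal will be averaged so that the larva is the unit of comparison.

That gives my colleague the bouton comparison she needs. The report will cover those synapses, and I will draw no conclusion from any dark epidermis that happens to lie in the field.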